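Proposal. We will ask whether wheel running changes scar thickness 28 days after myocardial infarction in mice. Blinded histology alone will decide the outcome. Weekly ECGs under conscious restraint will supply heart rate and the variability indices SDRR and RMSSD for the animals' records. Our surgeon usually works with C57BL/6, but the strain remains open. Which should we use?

Review. Variability recorded under restraint gave me pause, because a quantity that begins very low has little scope to register a decline. In restrained C57BL/6 mice, probably owing to sympathetic predominance, infarction can barely shift either index. C57BL/6 × 129 F1 hybrids can start three to four times higher and drop by 60–80%, although about half die after infarction. Reports conflict, so anyone testing variability should compare baselines in their own apparatus.

However, a flat index misleads only when a conclusion rests on it. Yours may well stay flat, and the scar will measure the same regardless. Use C57BL/6, which your surgeon knows, and calculate numbers from the spread in scar thickness and your usual surgical survival.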